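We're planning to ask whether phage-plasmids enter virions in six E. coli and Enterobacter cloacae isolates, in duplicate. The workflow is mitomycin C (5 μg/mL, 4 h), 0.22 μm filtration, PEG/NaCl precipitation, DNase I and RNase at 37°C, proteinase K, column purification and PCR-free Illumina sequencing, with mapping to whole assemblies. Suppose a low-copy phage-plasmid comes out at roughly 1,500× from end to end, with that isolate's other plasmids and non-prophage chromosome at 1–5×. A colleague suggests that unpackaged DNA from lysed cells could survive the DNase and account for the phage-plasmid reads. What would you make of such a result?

Let's start with what surviving free DNA would look like. Lysis releases chromosome and every plasmid, and PEG/NaCl can precipitate that DNA along with virions. Leftover salt can slow DNase I, and membrane vesicles can pass the filter and shelter DNA. But none of those effects should single out the phage-plasmid. Being circular won't protect it from an endonuclease, and the other plasmids go through the same digestion and column. Their 1–5× coverage, matching the chromosome, gives us our background, and we are 300 to 1,500 times above it.

The stronger version of our colleague's argument is that mitomycin C can trigger phage-plasmid replication, so it may no longer be low-copy at lysis. As a rough estimate, we might get tens to a few hundred copies per chromosome across the culture. That could inflate the ratio, so we shouldn't read it as packaging efficiency. To explain everything, though, we would need many hundreds of copies per chromosome, with essentially none packaged, after a preparation that strongly favours capsid-protected DNA. Such vigorous lytic replication is much more likely to come with virion production. End-to-end coverage also argues against mismapping from a related prophage, and there is no PCR to exaggerate a trace.

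We should therefore read this as good evidence that the phage-plasmid is packaged into virions in that isolate. If our colleague wants a direct check, we can compare phage-plasmid and chromosomal DNA by qPCR before and after DNase, expecting preferential survival of the phage-plasmid. Whether the particles are infectious needs a separate infection experiment.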